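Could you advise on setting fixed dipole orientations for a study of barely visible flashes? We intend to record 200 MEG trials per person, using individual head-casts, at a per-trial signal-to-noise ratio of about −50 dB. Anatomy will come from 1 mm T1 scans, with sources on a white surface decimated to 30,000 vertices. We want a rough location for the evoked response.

Head movement is the usual fear, but your casts will keep it small.

The subtler matter is that a simplified shape will supply an input to your model. Replacing such an input pays only when the change in predictions stands out from the noise.

With strong responses, MEG resolves orientation differences of about 15°. That probably explains why full-resolution or patch-averaged normals, which shift white-surface orientations by about 10°, bring no gain, whereas vectors linking paired white and pial vertices, about 25° away, usually do.

That advantage needs a clear signal, however. At −50 dB per trial, expect the candidate orientations to be indistinguishable, so keeping the simplest should cost you no detectable fit. Take the ordinary normals of your decimated white mesh, compute the lead fields once, and invert as usual.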